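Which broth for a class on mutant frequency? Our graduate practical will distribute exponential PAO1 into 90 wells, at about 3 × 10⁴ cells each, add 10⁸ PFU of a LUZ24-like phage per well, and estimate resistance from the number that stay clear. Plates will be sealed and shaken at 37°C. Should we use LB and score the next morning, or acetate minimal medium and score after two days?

Best answer: Most people would worry about cells that never meet a phage, but you have thousands of particles per cell.

Look instead at the assumption that growth means resistance. Any count of survivors needs ordinary individuals to die, and if their surroundings make them temporarily hard to kill, they get counted as mutants.

That can happen to exponential PAO1 in LB, probably because its surface holds roughly a tenth as much Psl, the receptor, as in minimal medium. Sensitive cells could cloud every well, leaving students to conclude that resistance is very common, with no zero class to calculate from.

Plan on acetate, but rehearse it, because not every lab sees this difference. Grow the parent for 24 hours in each broth, starting at 10⁵ CFU/mL, with and without phage at MOI 1, and adopt the one that clears. For the minimal recipe, use MOPS with 20 mM acetate, calcium and iron. Keep the chosen broth from starter culture through to retesting survivors, allowing 36–48 hours for minimal plates. With K clear wells and N cells per well, frequency is −ln(K/90)/N. Adjust N until K is 20–80.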